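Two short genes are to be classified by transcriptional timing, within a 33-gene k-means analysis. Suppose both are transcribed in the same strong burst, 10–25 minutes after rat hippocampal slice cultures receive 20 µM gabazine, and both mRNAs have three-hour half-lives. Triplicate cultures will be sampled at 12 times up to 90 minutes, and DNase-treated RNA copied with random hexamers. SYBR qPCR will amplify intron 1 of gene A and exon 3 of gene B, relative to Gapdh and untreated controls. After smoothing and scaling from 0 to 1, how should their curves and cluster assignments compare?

The two assays measure RNA pools with very different lifetimes. Intron 1 of gene A reports unspliced transcript and any excised intron not yet degraded, both of which random hexamers will copy. These typically disappear within roughly 2–10 minutes. Exon 3 of gene B reports both precursor and mature mRNA, which has a 180-minute half-life. At roughly 2–4 kb per minute, polymerase crosses a short gene in a minute or two, so primer position adds little elongation delay.

Gene A's signal therefore follows transcription closely. Assuming a five-minute intron half-life, it rises from 10 minutes, peaks by about 25, falls to a quarter of its peak excess by 35, and is near baseline by 50. Gene B's signal accumulates throughout the burst, reaches its maximum at about 25–30 minutes, and barely decays. Over the remaining 65 minutes, the fraction of induced RNA surviving is 2^(−65/180), or about 0.78. For the curves to match, the intron would have to last about as long as the mRNA, which would require unusual retention or stability.

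Measurement noise is a much smaller concern. An error of roughly 0.2–0.3 cycles corresponds to 15–25% per measurement, and less after averaging and smoothing. That could shift the apparent maximum along B's plateau, but it could not erase a late difference of nearly 0.8 on the scaled axis. Scaling removes amplitude differences while preserving this difference in shape.

Gene A should thus show an early, transient pulse, and gene B a rise to a sustained plateau, ending near 0.8. They will probably fall into different clusters, with B appearing sustained or later, despite identical transcription. Exact assignments depend on k and the other 31 genes. Classifying transcriptional timing requires intronic primers for all genes, or conversion of exonic curves to synthesis rates using their slopes and decay constants.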